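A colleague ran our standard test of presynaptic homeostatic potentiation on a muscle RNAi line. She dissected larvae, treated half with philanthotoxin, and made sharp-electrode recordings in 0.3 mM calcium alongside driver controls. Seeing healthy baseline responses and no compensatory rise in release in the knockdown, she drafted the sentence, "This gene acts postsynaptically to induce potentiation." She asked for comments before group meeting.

The recordings identify a good candidate, but the sentence outruns them. At 0.3 mM, potentiation that was never induced looks just like potentiation that was induced and cannot be expressed. Restricting RNAi to muscle does not distinguish these, and neither does a healthy baseline. The whole defect could be absent at physiological calcium.

The most valuable addition is a repeat at 1.5 mM with the same magnesium. She needs knockdown and control larvae, each treated and untreated. She should move to two-electrode voltage clamp, because nonlinear summation of big potentials could conceal a real deficit.

For every muscle, she should divide mean evoked amplitude by mean miniature amplitude, then compare this quantal content between treated and untreated groups of the same genotype and calcium level. Complete compensation for half-sized miniatures means twice the quantal content. The untreated groups also deserve a second look, as weak baseline release may emerge only in high calcium.

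If the two concentrations disagree, she should fill in 0.5, 0.7 and 1.0 mM to find the transition in our saline. It may be sharp.

Her claim about induction needs its own experiment. She should apply toxin at 0.3 mM, exchange to 1.5 mM and record straight away, since a delay would allow fresh induction in the new bath. Full compensation would argue that induction had worked. She should also put the knockdown into a GluRIIA mutant, where induction is chronic. Compensation there in high calcium alone would again implicate expression.

Given those outcomes, she can write that the knockdown makes expression calcium-sensitive. If it fails everywhere while controls compensate, she can call the gene required over that range, without naming a stage. I would not predict which, since recovery is known from a single pathway and is unexplained. For group meeting, I suggest, "Potentiation was undetectable at 0.3 mM calcium. Induction and the requirement at physiological calcium are untested."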